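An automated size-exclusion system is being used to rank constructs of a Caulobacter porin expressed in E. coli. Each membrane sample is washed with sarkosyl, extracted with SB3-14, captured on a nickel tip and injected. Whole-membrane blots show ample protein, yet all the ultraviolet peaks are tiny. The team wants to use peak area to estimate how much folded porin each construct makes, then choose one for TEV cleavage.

Peak area is proportional to F × E × R, where F is folded porin, E is the fraction extracted, and R is downstream recovery. Sarkosyl can lower E for some recombinant porins, regardless of native-host success, so small peaks need not mean small F. Splitting one membrane batch fixes the starting F. Therefore, omit sarkosyl from half and process both identically. A larger peak from that half implicates pretreatment, so confirm by blotting the fractions and rank constructs using direct extraction. Test cleavage separately, trying 5% Elugent too, because SB3-14 can disable TEV.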